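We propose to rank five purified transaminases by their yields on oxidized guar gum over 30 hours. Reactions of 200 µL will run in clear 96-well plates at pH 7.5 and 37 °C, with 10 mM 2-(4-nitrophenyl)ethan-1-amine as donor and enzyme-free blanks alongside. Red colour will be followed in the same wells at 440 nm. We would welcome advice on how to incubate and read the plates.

Most reviewers would ask about background reaction between the amine and the oxidized gum, but your enzyme-free blanks cover that.

My concern is the physical state of what you are measuring. A photometer reports missing light, and cannot tell absorption from scattering. When a coloured product is insoluble, the number depends on particle size and position as well as quantity.

Your colour is a precipitate, formed when deaminated donor meets the remaining donor. An upright plate will contain opaque suspensions, with errors of unknown size and sign, and enzymes with similar yields could swap ranks. Changing seals between readings would also remove any attached product and understate the later yields.

There is a remedy that you wouldn't guess from optics alone: this solid gathers on an adhesive seal as a transparent coloured layer. Please specify that plates will be tightly sealed with optically clear PCR film, read for a baseline, and shaken inverted at 600 rpm so that the liquid wets the adhesive. Calibrate with 0.1–1.0 mM pyruvate, handled the same way and reacted to completion, which takes about 24 hours. At every time point, turn the plate upright, average nine positions per well through the original film, and invert it again without resuspending anything. Peel only after the last reading, when you should rinse the film, mount it on a clean plate and read it separately from the liquid, to see whether gelled gum has held colour back.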